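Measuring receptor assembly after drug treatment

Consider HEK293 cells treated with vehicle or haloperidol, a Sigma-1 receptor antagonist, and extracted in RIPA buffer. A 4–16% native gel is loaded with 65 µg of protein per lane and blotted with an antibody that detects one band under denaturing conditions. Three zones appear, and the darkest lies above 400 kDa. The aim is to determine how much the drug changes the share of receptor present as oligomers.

Counting all three zones would exaggerate that share and understate the drug's effect. The uppermost is probably background, because specificity under denaturing conditions need not extend to native gels. Run knockout lysate beside wild type at 25 and 65 µg. Background typically weakens at the lighter load, but persistence in the knockout is the deciding evidence. Confirm that the antagonist moves signal from the lower zone (protomers, P) into the middle (oligomers, O), and that the knockout lacks both. Then calculate O/(O+P) within each lane. Evidence for this pattern is narrow, so recheck whenever cells, antibody or buffer change.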